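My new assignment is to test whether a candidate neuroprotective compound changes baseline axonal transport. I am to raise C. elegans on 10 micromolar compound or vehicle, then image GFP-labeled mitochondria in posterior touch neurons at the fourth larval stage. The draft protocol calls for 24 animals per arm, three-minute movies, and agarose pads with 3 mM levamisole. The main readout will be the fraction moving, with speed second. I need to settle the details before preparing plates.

I should replace the levamisole pads with a flexible polydimethylsiloxane (PDMS) membrane trap and use no paralytic in either arm. At this dose and stage, levamisole takes the moving fraction in these neurons from around 20% under the membrane to around 40%, and the rise occurs without any change of mount. With the draft protocol, I would be testing our compound on top of another drug that already has a large effect on my main readout.

Speed is a concern too. Levamisole pads give anterograde speeds averaging about three quarters of those under the membrane. That could reflect the drug's action or the way the worm is mounted, and my money is on the drug.

Here is what I need to do.

1. I will pick fourth-stage larvae from both arms and load them in buffer without levamisole.
2. I will begin with a trapping pressure of 14 psi and, once it holds them well, keep it identical for all 48 animals.
3. I will record each three-minute movie from the same part of the axon.
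4. I will set a single movement threshold and confirm in both arms that residual wobble falls short of it.
5. I will check that small, weakly fluorescent movers are as detectable with compound as with vehicle.
6. I will score coded files, dividing moving mitochondria by all mitochondria for each worm.
7. I will compare those fractions between arms, then anterograde and retrograde speeds separately. No levamisole recordings will enter either set.

I also need to name the control value carefully. Levamisole may push movement above its natural level, or the membrane may hold movement down while levamisole brings it back. I will therefore label it "vehicle under membrane restraint" and rewrite the protocol with that restraint for both arms.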